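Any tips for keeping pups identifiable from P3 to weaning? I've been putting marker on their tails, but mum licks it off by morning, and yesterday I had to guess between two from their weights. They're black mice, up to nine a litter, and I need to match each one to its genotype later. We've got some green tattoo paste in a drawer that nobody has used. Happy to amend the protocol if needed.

Use the green paste to tattoo their paw pads. It works from P3, shows well on black mice and lasts past weaning. Check that it's in date and covered by your protocol.

Dip a sterile 30 gauge needle in the paste, prick just into the pad and blot. Four single paws plus six pairs give you ten codes. Use a fresh needle for each pup, check the marks the next day and redo any faint ones. Move the dam aside while you work, then rub the pups with home bedding before returning them.

At about P14, ear punch them for a backup ID and genotyping tissue, labelling each tube with the paw code. Flag yesterday's two as uncertain, since genotyping won't tell you whose earlier records are whose.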